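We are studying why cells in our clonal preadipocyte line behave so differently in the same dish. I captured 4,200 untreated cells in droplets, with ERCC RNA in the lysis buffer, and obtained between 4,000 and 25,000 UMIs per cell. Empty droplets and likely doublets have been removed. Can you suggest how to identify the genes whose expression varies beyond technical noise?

The common approach fits variance = μ + φμ² to spike-ins or to all genes, with μ the mean count, but this can overstate the noise. ERCCs can fluctuate far more than endogenous transcripts even when every droplet receives identical RNA. Raw counts also carry your spread in depth, which alone contributes φ = var(N)/mean(N)² for droplet totals N. And even a clonal line has biological variation, which a fit to its genes would absorb. Abundant genes lose the most.

Once droplet totals are allowed for, endogenous technical noise is almost exactly Poisson, so you can calculate it directly.

1. Take out every ERCC row before doing anything else. Then add up the endogenous UMIs, N_i, for each of your n cells.
2. Turn each gene's counts k_i into fractions, X_i = k_i/N_i. Do not log-transform them.
3. Obtain the pooled mean, M = Σk_i/ΣN_i.
4. Obtain the depth-weighted variance, V = ΣN_i(X_i − M)²/(n − 1).
5. Take V = M as the noise level, without a dispersion or zero-inflation term, and score genes by V/M.
6. Simulate many matrices from Poisson(N_i × M) and rescore them. Derive p-values from the simulated ratios and apply a Benjamini–Hochberg correction.
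7. Check that abundant hits also exceed roughly 1 + 0.01μ, which allows for slight residual technical variance. Favour large ratios, since many genes may be significant.

Now plot V against M on log axes. Scarce transcripts should sit near the diagonal, with an excess that grows with expression. Do not refit to flatten that rise, or lift the baseline because the ERCCs lie above it.

This rests on a few droplet controls, and other groups' findings vary. Test your platform by encapsulating purified RNA from the line, which should follow the diagonal almost throughout. That control cannot reveal differences in lysis, so confirm important hits independently.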